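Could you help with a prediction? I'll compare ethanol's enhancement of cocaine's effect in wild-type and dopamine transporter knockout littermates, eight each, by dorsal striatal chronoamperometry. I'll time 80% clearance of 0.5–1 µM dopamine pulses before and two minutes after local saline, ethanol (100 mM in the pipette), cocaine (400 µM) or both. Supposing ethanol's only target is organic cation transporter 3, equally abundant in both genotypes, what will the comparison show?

Let's imagine we finish with flat saline responses and well-matched peaks, yet wrongly conclude that ethanol's target works differently in the knockout. Working backwards, what did we assume that those controls couldn't check? We assumed that both genotypes have a cocaine effect to enhance.

In dorsal striatum, cocaine slows dopamine clearance by blocking the dopamine transporter, which is exactly what we have deleted. Could noradrenaline or serotonin transporters substitute as its target? They contribute little to dopamine clearance in this region, so we expect cocaine to do almost nothing in knockouts. Raising the dose won't repair that.

Now let's draw the remaining exits. In wild types, the dopamine transporter dominates, so inhibiting OCT3 with ethanol has a limited effect. Adding cocaine makes OCT3 more important, and ethanol then slows clearance further. Knockouts are already in the fully blocked state, relying on OCT3 and diffusion, so ethanol can have its whole effect without cocaine. Their baseline clearance will also be much slower, which makes percentage changes hard to compare and means we must allow each pulse to clear fully.

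So we predict that in wild types cocaine prolongs clearance and the combination prolongs it more. In knockouts, cocaine will resemble saline and the combination will resemble ethanol alone. Ethanol alone may well add more seconds than in wild types, depending on how much clearance is left to diffusion. The combination could therefore exceed cocaine in knockouts without any enhancement of cocaine's action, and expressing it relative to cocaine's effect would mean dividing by nearly zero. We should compare the ethanol-by-cocaine interaction across all four treatments, expecting it to vanish in knockouts despite identical OCT3. To test whether OCT3 mediates the enhancement, we need OCT3 knockout or blockade with the dopamine transporter intact.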